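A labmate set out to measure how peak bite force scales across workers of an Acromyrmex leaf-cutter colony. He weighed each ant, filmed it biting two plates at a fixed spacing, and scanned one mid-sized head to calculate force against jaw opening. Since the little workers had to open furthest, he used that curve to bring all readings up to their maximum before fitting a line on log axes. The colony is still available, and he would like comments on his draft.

The draft assumes that all workers bite hardest at the same angle. That optimum can change with size, so little workers may be closer to theirs despite opening wider. One curve could then flatten a slope that ought to steepen. I recommend these steps.

1. Collect bites at several spacings within every size class, since fixed plates confound angle with mass. Film from two views to locate the joint axis, contact point and opening angle.

2. Divide each force by the cosine of the angle between bite direction and sensor axis. Multiply by contact out-lever over tip out-lever, both perpendicular to the joint axis, and correct any differences in sensor leverage. This can matter as much as the angle correction.

3. Scan heads across sizes and model force at opening θ:

   F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

   V is muscle volume, L fibre length, Lopt its optimum, φ pennation angle, and Li and Lo the effective in-lever and out-lever. Obtain L, φ and Li by rotating the jaw geometrically. For leaf-cutters, use peak stress σ = 1.16 MPa and shape β = 5.34.

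4. Most importantly, fit the angle where L equals Lopt separately for each class by nonlinear least squares. Aim for at least eight ants within about 25% of each scanned worker's mass. Regress this angle on mass, and pool only if the data support it.

5. Divide each class's curve by its maximum to get f. Divide each standardised force by its f and refit. The exponent changes by minus the slope of log f on log mass, which may be positive or negative.

6. Check that scatter falls, residuals lose their dependence on angle, and the trend in optimum persists without sparse classes.

A good fit is not independent validation. The shift has been inferred in just one species, assuming maximal activation, negligible passive forces and size-independent σ and β, so he should establish its direction himself. Measuring each ant's peak directly across gapes would remove the need for the angle correction.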